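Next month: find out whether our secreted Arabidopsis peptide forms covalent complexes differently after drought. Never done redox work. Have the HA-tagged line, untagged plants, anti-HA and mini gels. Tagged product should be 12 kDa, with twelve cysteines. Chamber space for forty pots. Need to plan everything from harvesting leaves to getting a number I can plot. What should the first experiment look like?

Compare watered and droughted leaves on nonreducing and reducing blots, blocking free thiols during extraction so those twelve cysteines can't form new complexes in the tube.

1. Grow sixteen tagged and four untagged pots per treatment, randomized. Use four tagged pots from each for piloting detection, and pool the rest in pairs for six replicates.
2. At four weeks, withhold water until pots reach about 35% of their water-holding capacity by weight. Harvest both groups together into liquid nitrogen, measuring relative water content on spare leaves.
3. Grind 100 mg frozen, add 1 mL cold 10% TCA in acetone, and leave an hour at −20°C. Spin and wash twice with acetone.
4. Dissolve in 200 µL of 2% SDS, 6 M urea, 100 mM HEPES pH 7, 1 mM EDTA and fresh 40 mM N-ethylmaleimide. Shake for an hour at room temperature and clarify.
5. Split into reductant-free loading buffer, adding 100 mM DTT to half. Warm at 37°C for 30 minutes.
6. Run 20 µg on 4 to 20% gels, keeping reduced samples separate because DTT diffuses. Transfer to 0.2 µm PVDF and probe whole membranes, including the wells.
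7. Plot signal above the monomer divided by total HA signal per nonreduced lane, using unsaturated exposures.

Bands absent from untagged plants that collapse with DTT indicate disulfide-linked complexes, though very cysteine-rich ones may need more reductant. If the pilot is faint, dilute the SDS to 0.1% and enrich by anti-HA immunoprecipitation.

If both treatments run entirely as complexes in the pilot, partial reduction may expose a hidden difference by freeing lightly crosslinked peptide first. The dose varies, so try 0, 1, 4, 10 and 30% mercaptoethanol with identical heating. Run your replicates at one dose where watered samples show both forms, and report that ratio as resistance to reduction.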